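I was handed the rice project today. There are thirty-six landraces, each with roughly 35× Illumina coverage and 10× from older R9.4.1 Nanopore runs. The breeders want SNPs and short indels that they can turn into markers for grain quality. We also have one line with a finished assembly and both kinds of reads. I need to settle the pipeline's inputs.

Most people would put everything into one caller. However, sparse Nanopore reads muddy good short-read evidence in repeats, and could about triple my errors, particularly hurting indels, even with coverage-matched training. I will use just Illumina. I would reconsider below about 15× Illumina, or with nearly 30× Nanopore for SNPs or duplicated genes.

The evidence is mixed and may not transfer to rice. I will keep the assembled line out of training, match its depths to ours, and score both approaches by variant type. Combining must lower 1 − F1 to earn its place.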